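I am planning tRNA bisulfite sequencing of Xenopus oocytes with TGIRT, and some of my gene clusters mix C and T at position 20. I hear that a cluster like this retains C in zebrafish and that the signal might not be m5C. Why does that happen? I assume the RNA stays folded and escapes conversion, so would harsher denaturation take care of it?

Harsher denaturation would not settle it. Zebrafish elongator Met-CAT does retain C at position 20, but which members supply it is unresolved. Incomplete conversion and true m5C are both possible. The likelier explanation is that TGIRT misreads a modified U, probably acp3U, as C. Several zebrafish clusters show AlkB-resistant misincorporation there with no bisulfite at all, and better conversion would not remove that.

This has not been established in frogs, but take the same precaution. Tabulate the base in each expressed member, and at mixed sites make no m5C call and do not divide by the share encoding C, which would magnify any false signal.

Prepare untreated, AlkB-only and AlkB-plus-bisulfite libraries from one oocyte extract. Try grouping reads by conversion-proof differences, excluding position 20 and all other C/T differences, and tally Cs by group.

Call it an artefact if U members show C without bisulfite and only they show it afterwards. If C members keep it while adjacent cytosines convert, rule out remaining m3C and validate by another method. If grouping fails, report the retention as unresolved.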